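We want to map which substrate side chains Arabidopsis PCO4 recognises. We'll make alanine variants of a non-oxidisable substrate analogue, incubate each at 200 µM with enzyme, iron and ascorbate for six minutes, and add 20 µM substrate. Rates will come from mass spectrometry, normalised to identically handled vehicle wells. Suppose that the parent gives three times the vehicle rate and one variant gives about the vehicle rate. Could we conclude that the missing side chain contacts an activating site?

Your readout treats rate as a report of where a ligand is sitting, yet the ligand has the enzyme to itself before the reaction begins. A molecule that binds without reacting may leave a protein altered even after it has been displaced. Vehicle wells can't subtract that, since their enzyme never meets it.

Your parent analogue could therefore be using the ordinary substrate site, and might even inhibit. The variant might bind poorly, or its enhancement and inhibition might cancel. You would be proposing a regulatory site on evidence that doesn't require one.

PCO4 can run several times faster after preincubation with unreactive mimics, probably because they leave it in a more active conformation. Build your map from wells in which analogue and substrate are added together, and keep preincubation as a separate condition, each with vehicle and unrelated-peptide controls. If the parent's ratio to vehicle is higher after preincubation, that suggests priming. Compare the variants that inhibit by dose-response, again with simultaneous addition, and leave those near the vehicle rate unassigned, because some enhancement can survive even in that order.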